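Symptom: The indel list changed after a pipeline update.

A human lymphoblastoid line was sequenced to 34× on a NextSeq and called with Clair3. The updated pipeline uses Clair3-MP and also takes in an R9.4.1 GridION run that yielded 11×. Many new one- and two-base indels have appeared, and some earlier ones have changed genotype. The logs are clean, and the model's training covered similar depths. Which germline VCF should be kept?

The telling detail is 11× of R9.4.1 on top of an already sufficient 34× of Illumina. So few noisy reads add little information, yet they inject conflicting alleles at homopolymers and short tandem repeats. Roughly threefold more error is plausible, with indels hit hardest, and matched training does not prevent it.

Remedy: Keep the earlier VCF and remove the GridION input from small-variant calling.

Confirmation: The effect has not been consistent across labs, so verify it on your pipeline.

1. See whether the changed calls cluster in repeats.
2. Subsample a truth genome outside the training set to 34× and 11×, then call each input singly and both together.
3. Score SNPs and indels separately, genome-wide and in repeats and duplications.
4. Restore the second input only if (1 − combined F1)/(1 − best single-input F1) is less than one for your targets.

When to revisit: Two inputs become worthwhile if Illumina coverage drops under about 15×, or if Nanopore reaches about 30× and you need SNPs or segmental duplications.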